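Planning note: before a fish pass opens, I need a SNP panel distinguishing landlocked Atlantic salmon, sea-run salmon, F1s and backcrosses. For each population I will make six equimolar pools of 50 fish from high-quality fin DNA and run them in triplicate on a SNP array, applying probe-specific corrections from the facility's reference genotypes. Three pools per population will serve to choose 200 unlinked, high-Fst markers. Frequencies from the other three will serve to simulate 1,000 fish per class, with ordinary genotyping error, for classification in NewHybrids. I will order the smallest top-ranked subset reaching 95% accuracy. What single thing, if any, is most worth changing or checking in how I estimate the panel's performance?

The simulated accuracy will carry over to real fish if the test data are independent of marker selection, the simulated crosses are realistic, and pooled array signals give true allele frequencies.

Choosing and testing markers on the same fish would inflate performance, but separate pools already prevent that. Each test set represents 150 fish, giving a frequency standard error of at most about 0.03 from sampling. Equimolar pooling of good DNA and triplicate arrays limit random technical error, and unlinked markers make simulated F1s and backcrosses reasonable.

The weaker step is that both halves share the same probes and corrections. Suppose a probe's response is imperfectly calibrated, or landlocked fish carry a flanking variant, absent from the facility's references, that weakens the signal from one allele. A true frequency difference of 0.5 might then read as 0.7 in every comparison. Picking the highest Fst values from thousands of probes favours exactly such errors, and the held-out pools will confirm them because the error belongs to the probe. The simulation then turns the exaggerated frequencies into genotypes, and adding ordinary random genotyping error does not undo the bias.

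Its size cannot be determined from the pools, but the design leaves little room for it. Backcrosses differ from their neighbouring classes by only a quarter of their ancestry on average, and ordering the smallest subset that reaches 95% removes nearly all the margin. Even modest inflation could leave the real panel below target.

The main remaining risk is therefore an optimistic accuracy estimate from shared pool measurement bias. Before fixing the panel size, individually genotype about 50 fish per population from the held-out pools at the 200 candidates, and rerun the simulations from those genotypes, keeping the original marker ranking.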